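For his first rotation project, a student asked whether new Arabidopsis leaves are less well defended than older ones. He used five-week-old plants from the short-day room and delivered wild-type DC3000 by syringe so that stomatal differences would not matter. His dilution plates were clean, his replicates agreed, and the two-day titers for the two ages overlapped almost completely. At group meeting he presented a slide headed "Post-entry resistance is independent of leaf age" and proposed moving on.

The bench work is careful, but the heading claims too much. Bypassing stomata leaves coronatine free to act within the leaf, where it activates jasmonate signaling and weakens salicylic acid (SA) defenses. This is the likely, though unproven, reason that wild-type DC3000 can reach equal titers in leaves of unequal resistance. His slide should say "Wild-type DC3000 grew equally at both ages" until he has done the following.

1. Obtain an existing coronatine-deficient (cor−) strain and run it beside its wild-type parent. This is the change that matters most, and the cor− counts should be the primary outcome.
2. Select both ages from the same five- to seven-week-old, short-day plants, beyond leaf ten. Mature leaves should be full-sized without senescence. Young ones should be dividing across more than half the blade, which a cyclin B1 reporter can show. Merely expanding leaves are intermediate.
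3. Infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂, and verify that starting populations match.
4. Harvest eight samples per age and strain at 48 hours, combining four discs from separate leaves in each. Complete three independent experiments.
5. Compute D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves for each strain. Give confidence intervals and test the age × strain interaction.
6. Spray other plants with water or 50 µM benzothiadiazole, an SA analogue, and measure PR1 expression after 24 hours. Stronger induction in mature leaves would provide independent support.

If the mutant grows more in young leaves while wild-type D stays near zero, mature leaves have additional resistance that his first assay concealed. He should not credit it wholly to NPR1, since the age difference can persist without that gene.

Not every laboratory sees this pattern. He should check it in a pilot and use the estimated effect to adjust his replication.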